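A tube holding 75 ng of mouse DNA contains roughly 10,000 genomes, seemingly plenty for sizing an expanded repeat. Nevertheless, peaks shift from one PCR to the next, possibly because few long templates take part. Reinjecting one product into the sizing instrument measures only the instrument's noise.

Functional MRI offers a computational counterpart. The denoiser ICA-AROMA begins randomly and removes different components on each run, sometimes changing which analysis pipeline wins. Fixing the random seed makes the answer repeatable by preserving one arbitrary draw. In each case, apparent precision comes from freezing a step that contributes much of the uncertainty.

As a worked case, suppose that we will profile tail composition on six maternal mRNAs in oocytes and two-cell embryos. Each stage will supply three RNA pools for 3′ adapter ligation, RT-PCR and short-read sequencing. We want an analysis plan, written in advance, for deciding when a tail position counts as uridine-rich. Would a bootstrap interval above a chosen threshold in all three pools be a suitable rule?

This rule also freezes an influential step, so passing it says nothing about the error introduced there. Bootstrapping corresponds to reinjection, and the common library protocol to the fixed seed. There is one practical difference. New PCRs or new seeds reveal random variation, whereas a protocol's bias can return in every pool.

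For reasons still unknown, ligation-PCR amplicons can show nearly as much uridine as adenosine at position one, although other methods detect little or no enrichment. The rule could thus certify a technical feature three times over. The evidence is too limited to supply a correction factor.

Write agreement between independent library methods into the rule. At each position, divide the uridine count by the number of tails reaching that far. Test the first positions with ribodepleted RNA-seq from the same stages, using at least a few dozen junction reads per transcript. Direct RNA sequencing can address positions farther along, although its scattered uridines may be miscalls. Score occurrence, frequency and location separately, and call a position uridine-rich only when a method without adapter-anchored, gene-specific PCR supports both the amount and the place.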